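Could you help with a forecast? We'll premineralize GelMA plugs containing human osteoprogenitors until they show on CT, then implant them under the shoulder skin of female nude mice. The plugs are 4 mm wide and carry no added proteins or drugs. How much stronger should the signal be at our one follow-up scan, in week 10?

With only a distant endpoint, you see what remains after the system has had time to undo its early state. In yeast, prolonged meiotic arrest lets some mutants make good a chromosome-pairing defect, probably through extra DNA breaks, so late scoring hides it. Your wait could hide the mineral, and you might decide that it never survived surgery.

Expect a weaker signal, possibly none. Without an osteoinductive factor, mineral in such plugs shows in weeks 1–3 but can be resorbed after about week 5. The evidence is slight and the explanation untested. Scan at weeks 1, 2 and 3, and finish there. If you need mineral at week 10, include BMP-2 when you implant.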